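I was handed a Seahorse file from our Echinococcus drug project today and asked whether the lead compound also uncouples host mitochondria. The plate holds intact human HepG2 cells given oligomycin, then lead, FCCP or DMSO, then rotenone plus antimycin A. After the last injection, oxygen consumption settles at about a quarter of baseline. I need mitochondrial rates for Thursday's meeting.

I will subtract each well's final plateau from its earlier readings, as usual. That correction would fail if the inhibitors left respiration unchanged, as can happen in intact Echinococcus multilocularis germinal layer cells, because the remainder could not then be called non-mitochondrial. But these are human cells with a clear drop to a stable floor, so it applies.

Next I will compare the corrected rates after the lead with those after DMSO and FCCP. If the lead raises respiration despite oligomycin, I will check for depolarization with TMRE before calling it an uncoupler.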